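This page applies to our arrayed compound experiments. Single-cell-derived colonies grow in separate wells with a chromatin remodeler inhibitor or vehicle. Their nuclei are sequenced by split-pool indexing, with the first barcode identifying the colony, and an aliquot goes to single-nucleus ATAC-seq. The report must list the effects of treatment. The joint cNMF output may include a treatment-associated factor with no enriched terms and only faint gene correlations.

Check whether that factor reflects nuclei becoming unlike one another. NMF can combine scattered derepression into one component, so deleting it could conceal a treatment effect.

1. Correlate its highest-usage nuclei pairwise over its top 20 genes. A shared state should produce agreement.
2. In colonies with at least 20 nuclei, find the median distance to the centroid in 30 principal components. Rank-correlate this with median usage, since variability should widen colonies.
3. Refit at unchanged rank on 30 gene-wise shuffles and recompute both statistics, retaining the real colony distances. This shows whether similarity is lower, and the correlation higher, than factorized noise would give.
4. Match depth and repeat within treated wells, because sparse nuclear libraries can imitate variability.
5. Compare every factor's usage with colony-level ATAC peak entropy, because a second assay supplies independent evidence.
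6. Compare repeat experiments on these properties, because different genes may contribute.

Report a signature-poor variability axis only when the checks agree. Record quality-linked factors as technical and the rest as unresolved. Existing support comes from ARID1A knockdown, so verify each inhibitor separately.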